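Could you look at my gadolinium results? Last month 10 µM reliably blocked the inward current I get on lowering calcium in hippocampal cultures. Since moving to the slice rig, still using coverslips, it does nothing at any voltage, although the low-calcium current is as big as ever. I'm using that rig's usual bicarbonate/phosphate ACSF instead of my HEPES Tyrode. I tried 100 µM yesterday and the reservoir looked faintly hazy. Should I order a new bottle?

Don't order a new bottle. The gadolinium is almost certainly precipitating in your ACSF, because its phosphate and carbonate salts are extremely insoluble. That explains both the lost block and the haze, and adding more will mostly make more precipitate.

Since you're still using coverslips, I'd run your Tyrode on the slice rig.

1. Discard the hazy solution and rinse the reservoir, lines and chamber thoroughly with water, then Tyrode. Replace any tubing with visible deposits.
2. Make HEPES Tyrode without phosphate or bicarbonate, at pH 7.4. Don't bubble it with carbogen, and keep EGTA and EDTA out of the low-calcium version, since both bind gadolinium tightly.
3. Dilute your existing stock to 10 µM just before use, preferably in plastic.
4. Record the low-calcium response, apply gadolinium for about two minutes, and repeat with it in both solutions. Use a fresh coverslip each time, as washout is often incomplete.

If the block returns, you're done. If it doesn't, make a fresh 10 to 100 mM stock in water and check with dye that the drug line reaches the chamber.

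Should you need bicarbonate ACSF later, omitting phosphate won't fully solve this, because carbonate still binds gadolinium. Replacing NaCl with NMDG chloride works in that buffer, although it only tests sodium dependence. Exclude the ACSF recordings from your gadolinium analysis.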